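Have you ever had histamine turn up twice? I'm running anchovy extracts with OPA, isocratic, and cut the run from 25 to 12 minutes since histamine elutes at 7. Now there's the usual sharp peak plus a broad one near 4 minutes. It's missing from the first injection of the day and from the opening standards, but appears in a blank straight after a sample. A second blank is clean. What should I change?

The broad peak is almost certainly a late eluter from the previous sample. Four minutes plus your 12 minute run puts its true retention near 16 minutes, plus any autosampler delay. That explains its width and the clean second blank. Histamine carryover would appear sharp at 7 minutes.

Check your old chromatograms, or run one extract for 25 minutes followed by a blank. You should see the peak around 16 to 17 minutes and nothing in the blank.

Then extend the run until it clears, probably 19 to 20 minutes, checking your most spoiled sample for anything later. Alternatively, add a brief high organic wash after histamine, keeping the buffer soluble, though re-equilibration may cancel the saving. Existing results should stand if the baseline under histamine was flat.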